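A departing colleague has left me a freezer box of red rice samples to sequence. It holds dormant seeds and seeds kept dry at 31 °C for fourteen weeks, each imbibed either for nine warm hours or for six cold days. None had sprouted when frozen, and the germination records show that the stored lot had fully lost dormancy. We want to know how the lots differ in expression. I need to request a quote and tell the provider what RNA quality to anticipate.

I should budget for an RNA Integrity Number (RIN) about two units lower in the stored lot, and secure acceptance of values near 6 before shipping. If dormant seeds reach 8 to 9, that means roughly 6 to 7 for both stored sets. Warm afterripening can reduce RIN without reducing germination, and even days of cold imbibition may not bring it back. Quoting one high figure would invite rejection of half the box.

The estimate is only a starting point from a single genotype, so I will first extract a few tubes from every set together. Good dormant RNA beside evenly lower stored RNA would support a treatment effect. The quote should specify one library method that copes with the lower quality.

I will not automatically adjust expression for RIN, since it will largely stand in for dormancy status. The cold samples offer a better check. If both stored sets score low but only the warm one diverges, while detected gene numbers and dominant transcripts stay similar, degradation probably is not the driver. Particular transcripts may still be affected.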